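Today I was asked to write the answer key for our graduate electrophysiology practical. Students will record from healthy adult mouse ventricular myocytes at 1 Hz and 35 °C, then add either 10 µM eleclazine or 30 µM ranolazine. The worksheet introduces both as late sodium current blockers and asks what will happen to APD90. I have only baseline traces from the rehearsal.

I can foresee two tempting answers. Some students will say that both drugs shorten APD90 because inward current falls. Others will say that nothing changes because healthy mouse cells have little late current and hardly any IKr. Neither belongs in my key.

I need one answer per compound. Eleclazine, the more selective drug, should shorten APD90, implying that a small basal current still counts. Ranolazine should prolong it despite blocking that current. I will give credit for proposing other potassium channels, provided students call that mechanism unproven.

The class will calculate 100 × (treated APD90 − initial APD90)/initial APD90 per cell, while one bench runs vehicle for the same duration. I will also demonstrate late current block in voltage clamp at both working concentrations, so nobody mistakes lengthening for an inactive drug.

Since little evidence exists on the size of these effects, I will rehearse both additions and mark only direction and reasoning. My key will also warn that these answers cannot be transferred to human hearts.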